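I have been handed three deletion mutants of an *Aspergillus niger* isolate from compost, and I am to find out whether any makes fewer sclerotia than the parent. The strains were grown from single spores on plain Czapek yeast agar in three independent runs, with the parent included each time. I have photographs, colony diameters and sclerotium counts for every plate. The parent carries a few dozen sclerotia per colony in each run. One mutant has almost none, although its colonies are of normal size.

I should analyse the counts I already have and keep the medium as it is. Sclerotium scoring goes wrong when the parent makes essentially none, as the common laboratory strain does on ordinary media. A defective mutant then looks just like its parent, and I would need separate plates of malt extract agar with 1% Triton X-100 to bring out the difference. This parent produces dozens per colony in every run, so there is plenty of room to see a loss. Adding detergent would only introduce the question of whether the mutants tolerate it.

For each plate, I will divide the sclerotia on well-separated colonies by the number of those colonies. I will compare each mutant with the parent from the same run, then check that the difference holds across all three runs. The nearly bare mutant grew normally, so poor growth is an unlikely explanation. I will report reduced sclerotium formation on Czapek yeast agar at the age scored, and inspect older plates before saying whether development is delayed or blocked.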